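## Fungus-fed plants look like producers

Full mycoheterotrophs, plants that live on fungi, exceed neighbouring autotrophs in δ15N of both glutamic acid (Glu) and phenylalanine (Phe). Expect roughly 10‰ in each, or nearer 15‰ with ectomycorrhizal partners. The usual trophic position (TP) equation subtracts Phe from Glu, cancelling this enrichment and returning about 1 or less. Read literally, it makes these plants look autotrophic.

In the orchid Gastrodia pubilabiata, Phe is far more enriched than in its fungus, while Glu barely changes. Glu may rise substantially in other partnerships. One possible, untested explanation is that deamination enriches the remaining fungal Phe while nitrogen recycling limits Glu enrichment. Alternatively, the plant may rebuild its amino acids from any 15N-rich supply, including ammonium.

## Compare each amino acid separately

Separate comparisons with local autotrophs reveal the enrichment that TP hides.

1. Sample the target and several autotrophs within the same 2 × 2 m plot, and replicate the plots.
2. Use fungus-free shoots, because colonised roots may mask the Phe enrichment.
3. Match organ and stage where possible. The benefit isn't established, but fruiting stalks can exceed emerging ones by about 4‰ in both amino acids.
4. For Glu and Phe separately, calculate ε = δ15N(target) − mean δ15N(plot autotrophs).
5. Interpret the result alongside bulk δ13C, δ15N and nitrogen concentration, which are also typically elevated in full mycoheterotrophs.

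## Check an existing TP value

Before trusting a TP near or below 1, compare both ε values with the scatter among references. If both clearly exceed it, TP hides enrichment consistent with fungal nitrogen. If only one does, or enrichment is only a few per mil, treat the signal as tentative and replicate with matched tissues. If neither does, report no support, although a diluted fungal contribution remains possible. This check cannot show why enrichment occurs or whether nitrogen arrives in organic form.

## Which plants this covers

Enrichment and low TP recur in Japanese full mycoheterotrophs with arbuscular, ectomycorrhizal or saprotrophic partners, when their stalks are compared with autotroph leaves. Phe enrichment can be weak, as in Petrosavia. Use in green plants is preliminary, and use in parasitic or carnivorous plants isn't established. A partial mycoheterotroph can exceed full ones, so ε does not rank dependence. Nor does it demonstrate carbon transfer.

With a suitable baseline, TP remains appropriate for known autotrophic C3 plants and for animals that eat plants or fungi.

## Choose the measurement

To detect fungal carbon in full mycoheterotrophs with ectomycorrhizal or non-rhizoctonia saprotrophic partners, use bulk δ13C against local autotrophs, which takes less effort. Whenever you measure amino acids in a possibly fungus-fed plant, report both ε values and do not infer inorganic nutrition from TP.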